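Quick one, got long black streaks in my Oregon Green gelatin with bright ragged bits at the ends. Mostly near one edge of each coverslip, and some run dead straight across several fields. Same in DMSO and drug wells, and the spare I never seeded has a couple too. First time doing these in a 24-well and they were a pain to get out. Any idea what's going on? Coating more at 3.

Those are almost certainly forceps or needle scratches. The tip ploughs off the gelatin and piles it into bright ragged ends, and their presence on the unseeded spare rules out the cells. Clustering at one edge fits your struggle to get them out.

At 3, keep the coating recipe and change the handling. Use 12 mm coverslips if yours are larger, and leave PBS in the well when lifting, since it stops them sticking to the bottom. Bend the tip of a syringe needle into a tiny hook, slip it under the rim to tilt the glass, and grip only the very edge with fine forceps. Pipette and aspirate against the wall, because tips make the same marks.

Check one spare in its well just after coating, again after the washes, and once more after mounting. Whichever step introduces the streaks is the one to fix. If lifting is still a fight, use a 12-well plate for more room, or coat glass-bottom dishes and image in place.

Your existing coverslips are probably usable. Image the intact centres and exclude scratched fields by the same rule in both groups, so they aren't scored as degradation. Coat a few extras today, and practise lifting a plain one first.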